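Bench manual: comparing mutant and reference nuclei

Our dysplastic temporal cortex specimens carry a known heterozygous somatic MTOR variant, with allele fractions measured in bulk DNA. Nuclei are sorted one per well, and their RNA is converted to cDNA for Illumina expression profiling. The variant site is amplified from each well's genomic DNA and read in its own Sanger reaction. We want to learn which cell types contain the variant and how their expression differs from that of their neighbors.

1. Confirm where the genotypes come from. Nanopore amplicons from pooled 10x cDNA can give too many mutants when assigned by barcode alone. In that design, carrier types are established from molecules whose UMIs also appear in Illumina reads for the gene, and barcode-only calls are reserved for expression within those types. Here, each nucleus's DNA is amplified and read separately, so there are no pooled molecules to trace and no UMI filter to apply.
2. Call genotypes from the traces as usual, and join them to expression profiles by well position. Inspect blank wells, since they reveal contamination.
3. Compare the mutant fraction with twice the bulk allele fraction, because each carrier has one mutant copy. Allow for allelic dropout and any enrichment during sorting.
4. Use all genotypes passing routine quality control both to identify carrier types and to compare expression within them. One call set serves both purposes.
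5. Retain any mutant microglia after ordinary identity and doublet checks. Their carrier status is debated, and single-nucleus DNA is the appropriate evidence.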